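Does aiming at a population mean hitting it? Antibodies remove nearly all of a mouse's neutrophils, yet an oxidation-sensitive implant breaks down almost on schedule. Disabling oxidant production in these and related cells essentially halts breakdown, so the few surviving neutrophils may be enough.

Plasmids electroporated from the adult brain's ventricle label hardly any sphere-forming stem cells, even under a suitable promoter, probably because they mainly enter cells at the surface. In each case, unreached cells may carry on the activity being measured.

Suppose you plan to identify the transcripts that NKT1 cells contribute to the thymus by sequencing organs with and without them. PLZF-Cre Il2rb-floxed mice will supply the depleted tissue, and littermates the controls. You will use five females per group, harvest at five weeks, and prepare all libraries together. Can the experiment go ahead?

This design also presumes a successful hit, and anything missed will narrow the difference.

| Earlier cases | This plan |
|---|---|
| Antibody or plasmid | Cre excision |
| Unreached cells | Precursors retaining CD122 |
| Breakdown or unlabelled growth continues | NKT1 cells still develop |

Genuine NKT1 transcripts would be overlooked.

Hold the sequencing. Unlike germline Il2rb deficiency, this cross preserves iNKT numbers, stages and subsets, probably through late, partial deletion and leftover protein. Because even deleted cells keep some receptor, counting escapers isn't enough. Measure both excision and CD122 at stages 0 to 3, and judge any driver by when the protein vanishes. Alternatively, use four-to-six-week-old germline knockouts, confirming candidate transcripts in sorted NKT1 cells because other lineages also change.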